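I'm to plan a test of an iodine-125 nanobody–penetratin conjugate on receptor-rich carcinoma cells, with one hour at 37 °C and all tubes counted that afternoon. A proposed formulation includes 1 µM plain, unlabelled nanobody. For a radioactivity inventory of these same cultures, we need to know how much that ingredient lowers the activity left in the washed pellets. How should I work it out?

Decay is the obvious worry, but an afternoon hardly matters against a half-life of about sixty days.

More interesting is that I'd be taking a difference with and without a competitor. Such a difference collects everything the competitor affects, intended or otherwise. Catalase, added to honey to destroy peroxide, can also weaken a second antibacterial ingredient, so peroxide gets too much credit. Likewise, plain nanobody can lower a penetratin conjugate's binding even to nominally receptor-negative cells. To claim receptor binding, I'd have to measure that drop and discount it.

But the inventory makes no such claim. Activity kept off the cells is missing from the pellet wherever it would have bound, so any lost background belongs in my answer. I'll run matched wells with and without the nanobody, wash, count, subtract, and report the reduction in pellet activity.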